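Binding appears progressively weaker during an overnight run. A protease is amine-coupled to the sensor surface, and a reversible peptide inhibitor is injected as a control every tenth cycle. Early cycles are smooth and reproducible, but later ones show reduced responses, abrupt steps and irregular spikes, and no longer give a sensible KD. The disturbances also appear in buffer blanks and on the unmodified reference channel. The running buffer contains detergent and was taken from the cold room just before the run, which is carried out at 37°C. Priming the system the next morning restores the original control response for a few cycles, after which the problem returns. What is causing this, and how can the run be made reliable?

The cause is almost certainly air bubbles, released as the cold buffer warms to 37°C. They disturb every channel, and priming flushes them out temporarily. The restored control response shows that the protease is still active.

1. Warm fresh buffer to 37°C, filter it and vacuum degas for about 15 minutes. Add detergent gently afterwards to avoid foam.
2. Keep the bottle at room temperature or above, and check any inline degasser.
3. Warm and spin the samples, then cap them.
4. Prime three times and run blanks and controls for longer than the fault previously took to appear.

If spikes return, check the inlet fittings and pump seals for air leaks, clean the fluidics using a maintenance chip, and consider running at 25°C. Repeat the affected cycles rather than fitting them.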